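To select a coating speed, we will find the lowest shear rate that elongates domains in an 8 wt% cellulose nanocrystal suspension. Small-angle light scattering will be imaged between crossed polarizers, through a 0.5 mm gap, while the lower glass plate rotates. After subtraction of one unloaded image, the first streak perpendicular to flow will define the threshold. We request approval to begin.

Review: The criterion is the first appearance of a signal, yet the hardware being illuminated keeps changing. Under those conditions, something newly carried into view is hard to distinguish from something newly formed.

A patch of plate arriving in the beam early in the ramp could trigger this criterion. The threshold would come out too low, and the chosen coating speed might elongate nothing.

Please revise before starting. Glass fixtures and optics can themselves produce narrow streaks in this direction, and neither crossed polarizers nor one subtraction reliably removes them. Add unloaded images at several rotations of the lower plate, and preferably the upper, at the working optical settings. Where streaks occur, clean and remeasure. Mask the remaining artifacts identically at every rate before azimuthal analysis, and accept a threshold only from unmasked signal that returns after reloading.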